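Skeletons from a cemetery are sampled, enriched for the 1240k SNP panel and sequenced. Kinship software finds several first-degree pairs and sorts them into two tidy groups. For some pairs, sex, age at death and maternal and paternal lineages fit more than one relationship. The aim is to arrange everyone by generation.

Examine sharing along the chromosomes for every pair before accepting its group. Even above 500,000 SNPs each, lcMLkin can overestimate k0, the unshared fraction, and cluster parent and child with siblings. How often is unknown.

The test follows from inheritance. Parent and child share one copy everywhere, while recombination gives siblings long blocks sharing zero, one or two. Alleles drawn randomly from each person then come from the same ancestral copy with probability 0, 1/4 or 1/2. If unrelated people mismatch at rate b, these blocks mismatch at b, 0.75b and 0.5b. Hence siblings show three levels, while parent and child remain at 0.75b.

Plot mismatch rate p in 1 Mb windows of n overlapping SNPs, widening until sqrt(p(1−p)/n) is well below 0.25b.

Unshared blocks also break up segments. Above about 500,000 SNPs each, run GLIMPSE individually, then ancIBD, keeping segments over 12 cM. Parent and child share almost everything in few pieces, and siblings about three quarters in more.

Prefer two concordant checks to k0. Otherwise, leave the type unresolved.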